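At a glance, I would have taken few genetic differences between bacterial isolates to mean close kinship. But the program SKA2 discards short sequences seen fewer than five times, and in shallow sequencing many of those are real. A cutoff suited to strong signals makes weaker ones look absent.

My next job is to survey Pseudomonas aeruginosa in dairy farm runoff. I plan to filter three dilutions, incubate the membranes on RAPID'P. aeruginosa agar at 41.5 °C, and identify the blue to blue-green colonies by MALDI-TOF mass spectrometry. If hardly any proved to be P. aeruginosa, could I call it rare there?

My colour requirement is another cutoff, and anything real that misses it never reaches identification. Unpicked colonies are my discarded sequences, so the rarity might be my own doing.

In treated effluent, most true colonies on this agar are brown-tinged, and purely blue or green ones are mostly other species. Restreaking directly on the agar removes roughly a quarter of presumptives while keeping nearly all the true ones. For runoff, I can only suspect the same.

So I'll pick blue, green, brown and mixed shades, restreak them, and incubate for about 21 hours at 41.5 °C. On several membranes I'll also identify every colony, whatever its colour, using parallel streaks on non-selective agar. If the pattern carries over, brown colonies should supply most of my P. aeruginosa, and the restreak failures almost none.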